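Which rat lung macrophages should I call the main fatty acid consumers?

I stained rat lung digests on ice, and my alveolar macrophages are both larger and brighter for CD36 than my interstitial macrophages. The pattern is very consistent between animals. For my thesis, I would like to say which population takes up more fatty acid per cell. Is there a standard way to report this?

Measure uptake first, because those features can rank subsets backwards. In naive mouse peritoneum, the smaller, CD36-dimmer MHCII+CD206+ macrophages take up more, and MHCII-high cells gain surface CD36 on warming. Rat lung needs its own test.

Incubate with 5 µM BODIPY C16 and 0.5 mM BSA for 20 minutes at 37 °C, then compare populations within each rat. Also divide warmed by cold CD36 intensity per population, after background subtraction. Ratios above one suggest overlooked receptor. For predictions, favor agreement among CPT1A, mitochondrial potential and Cd36/Pparg transcripts.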